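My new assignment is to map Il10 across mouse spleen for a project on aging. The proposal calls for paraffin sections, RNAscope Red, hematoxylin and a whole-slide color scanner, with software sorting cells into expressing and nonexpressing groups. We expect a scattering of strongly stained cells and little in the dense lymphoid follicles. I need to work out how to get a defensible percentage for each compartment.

The nonexpressing group is the weak point. In decalcified paraffin sections of mouse marrow, Tgfb1 stained with RNAscope 2.5 Red looks largely limited to megakaryocytes in brightfield, although the product's fluorescence under mercury lamp illumination shows signal in most cells. That doesn't establish the same for Il10 in spleen. Still, I have a crowded tissue and the same kind of stain, so I should look before accepting the scanner's negatives.

First I will add matched dapB and positive-control sections to the staining run and book the widefield fluorescence microscope. The Il10 slides can go straight onto it. If the core substitutes another red chromogen, I must check that it fluoresces, and DAB would not work at all.

In each compartment I will capture fields in brightfield and then through the TRITC/Cy3 filter. The exposure has to bring out faint dots, with an additional short one wherever bright cells saturate. The dapB section gets identical settings, since extra signal could be autofluorescence or stray deposit. Red pulp is full of autofluorescent erythrocytes, so I will also take a green image and distrust anything that appears there or looks diffuse.

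For counting, I will start by overlaying the pairs, outlining cells from brightfield and assigning fluorescent dots to those outlines. I will set the threshold so that under 1% of dapB cells pass. A cell below it becomes "not detected" only if the positive control shows that the tissue's RNA is intact.

My table needs one column for percent positive and another for signal strength, so that a few bright cells cannot obscure a larger, weaker population if one exists.

I will amend the proposal so that the scanner supplies the anatomy and the fluorescence fields, scored against dapB, supply the percentages.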